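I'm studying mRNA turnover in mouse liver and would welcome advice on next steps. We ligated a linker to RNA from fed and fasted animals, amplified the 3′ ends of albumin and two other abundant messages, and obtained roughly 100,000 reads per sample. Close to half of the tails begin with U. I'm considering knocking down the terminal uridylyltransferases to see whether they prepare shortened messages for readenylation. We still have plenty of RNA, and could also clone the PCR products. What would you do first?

I would spend some of that RNA on ribodepleted RNA-seq before starting any knockdown. Your model rests on first-position uridine, which linker-anchored PCR libraries can report at many times the level seen by other methods. A hundred thousand reads simply measure the library's bias precisely, if it has one. Cloning the products would check sequencing and read processing, but would retain any ligation or PCR bias.

Use the same fed and fasted samples, with no gene-specific amplification. Extract reads that span the UTR and tail, confirming against the mouse genome where templated sequence stops. At each early position, calculate reads with U over reads whose tails get that far. Even a few dozen per message will reveal whether you are nearer fifty percent or five.

Then set the counts from the two methods side by side. Finding an occasional mixed tail in both confirms only that such tails exist. The frequency and location must match too. If they do, and single reads show U and then A, the knockdown is worth pursuing. If they don't, report the amplicon pattern as potentially technical and leave readenylation out. This disagreement has been examined in very few transcripts, so only your own comparison can settle it for liver.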